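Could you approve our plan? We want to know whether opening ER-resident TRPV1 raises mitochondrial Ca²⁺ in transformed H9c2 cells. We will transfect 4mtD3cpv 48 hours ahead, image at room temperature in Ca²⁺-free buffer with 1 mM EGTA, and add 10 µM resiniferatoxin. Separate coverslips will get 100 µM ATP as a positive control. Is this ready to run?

Most people would ask about Ca²⁺ entering through surface channels, but your EGTA buffer takes care of that.

My concern is that you are using a strong signal to vouch for the detection of a weak one. A detector can report a surge faithfully and scarcely move for a change at the bottom of its range. ATP gives a surge, whereas the TRPV1 leak competes with SERCA reuptake and probably lifts matrix Ca²⁺ only slightly above its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv can pass your control and miss the leak, and you would conclude that nothing reaches the mitochondria.

Switch to mito-R-GECO1 (reported Kd about 0.14 µM), even though you lose the ratio. Keep the 10 µM dose, since nanomolar amounts may not suffice. Image every 5 seconds through baseline and the first several minutes of drug, because the rise becomes a fall by 30 minutes. Compare (F − F₀)/F₀ with time-matched vehicle, and check matrix pH in parallel, as alkalinization can brighten this sensor.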